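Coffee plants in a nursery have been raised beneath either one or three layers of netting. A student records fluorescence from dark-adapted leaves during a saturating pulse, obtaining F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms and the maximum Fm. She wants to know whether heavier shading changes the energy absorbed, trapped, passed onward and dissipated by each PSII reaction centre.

Independent centres close exponentially. Since 50–100 µs is one fifth of 50–300 µs, their fractional rise at 100 µs would be

WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

Connected centres, once closed, hand excitation onward, so the actual rise, W = (F100 − F50)/(FJ − F50), lags behind. With VJ = (FJ − F50)/(Fm − F50), that lag gives

C = (WE − W)/[VJ × W × (1 − WE)].

In this model, connectivity divides the initial slope, and hence all four standard fluxes, by 1 + C. Netting can change C and thereby mimic or reverse a flux difference. She should therefore multiply each leaf's fluxes by its own 1 + C and test both original and adjusted values.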